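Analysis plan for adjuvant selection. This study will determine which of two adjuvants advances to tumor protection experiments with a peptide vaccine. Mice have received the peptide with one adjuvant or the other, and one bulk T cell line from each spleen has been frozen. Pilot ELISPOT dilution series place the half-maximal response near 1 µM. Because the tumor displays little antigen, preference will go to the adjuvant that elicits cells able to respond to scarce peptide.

The primary outcome will be each line's lowest positive peptide concentration. EC50 will be secondary, because it follows the dominant clones and could rate the adjuvants as equal even if one elicits a valuable sensitive minority.

Lines will be assayed at their first doubling, after confirmation of similar specific-cell frequencies. Doses will descend from 10 µM to 10 nM in half-log steps, then tenfold to 10 pM, and further if pilot lines remain positive. Duplicate wells will receive 30,000 cells each, alongside four unstimulated wells.

Positivity will require raw counts of at least twice background, five excess spots, and positive results at all higher doses. A Mann–Whitney test will compare the arms, with lines positive at the final dilution tied.

An adjuvant will be preferred on avidity only if backgrounds are comparable and its low-dose advantage survives normalizing each curve to its maximum, since larger responses alone lower the endpoint. As evidence for this outcome is sparse, a subset will be retitrated before selection. If whole curves shift in parallel, EC50 will be an adequate summary.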